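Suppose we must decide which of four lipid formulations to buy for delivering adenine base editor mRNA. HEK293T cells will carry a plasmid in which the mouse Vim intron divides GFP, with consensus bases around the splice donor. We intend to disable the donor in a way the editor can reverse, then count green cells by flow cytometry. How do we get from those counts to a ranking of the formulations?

Green counts arise from edited reporters plus any that work unedited. With this plasmid, every single substitution in the two donor bases still permits fluorescence, so even a formulation that delivers nothing would yield green cells.

A meaningful ranking therefore requires changing both donor bases. Since single mutants glow, repairing just one can then switch the reporter on. This broad tolerance is not established for other introns or single-copy reporters.

Choose a double mutant that one adenine edit converts to a fluorescent single mutant, confirm that it starts dark, and rank the formulations with it.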